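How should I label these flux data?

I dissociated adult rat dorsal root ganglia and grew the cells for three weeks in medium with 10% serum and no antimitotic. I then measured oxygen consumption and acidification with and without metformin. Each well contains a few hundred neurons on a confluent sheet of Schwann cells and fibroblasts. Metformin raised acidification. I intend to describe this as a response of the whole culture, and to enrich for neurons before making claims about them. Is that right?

Yes. Enrichment can be wasted effort when adult rat ganglion cells are assayed the day after dissociation. At that stage, the neurons are about a tenth of the cells but so large that they can supply nearly all of both signals, which you check by washing them out of sister wells just after plating.

Your glia and fibroblasts, however, have had three weeks to multiply and spread to confluence. They are no longer a minor part of the cell mass. Label the result as a mixed-culture response and enrich as planned.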